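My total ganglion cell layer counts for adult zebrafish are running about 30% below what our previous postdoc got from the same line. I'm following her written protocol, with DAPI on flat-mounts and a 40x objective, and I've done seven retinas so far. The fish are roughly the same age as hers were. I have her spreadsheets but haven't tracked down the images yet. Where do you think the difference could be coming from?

My best bet is different counting rules, particularly if she included every nucleus and you exclude small or faint ones. Compare her spreadsheets with yours for retinal area, raw counts per frame and scaling.

- If densities differ, check inclusion rules and whether you both focused through the whole layer. A shortfall mainly in dense regions suggests you're missing stacked nuclei.
- If areas differ, compare body length or eye diameter, since zebrafish of the same age vary considerably and add cells as they grow. Check for lost peripheral retina too.
- If raw counts and areas agree, check frame size, calibration and the multiplier. A 20% length error could explain the gap.

The decisive test is recounting a few of her images or slides blind, so ask her for those before doing more retinas. Her numbers could also be high.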